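# Block TFPI when washed vesicles are the only added trigger of thrombin generation

A weak clotting trigger can produce thrombin without producing a complete curve. In calibrated automated thrombography, washed plasma microvesicles from healthy donors mostly give curves that do not return to baseline within 90 minutes in pooled normal plasma. Lag times beyond about 20 minutes repeat poorly. This happens even without corn trypsin inhibitor (CTI), which blocks contact activation.

Leaving out CTI is therefore not enough. An unfinished curve gives no endogenous thrombin potential (the area under the curve) and an overestimated peak, and discarding weak samples biases comparisons.

The plasma's own tissue factor pathway inhibitor (TFPI) damps the weak trigger. Blocking it with antibody shortens lag times and, in CTI-free plasma, gives complete curves with close duplicates. Both changes matter, because with CTI present, blockade still leaves curves unfinished.

To quantify weak samples:

- Prepare pooled plasma without CTI, in tubes that cause little contact activation. Monovette 0.106 M citrate tubes are a workable choice, giving plasma that alone stays flat for 90 minutes.
- Incubate the plasma with inhibitory anti-human TFPI antibody. One against the C-terminus works at 100 µg/mL for 15 minutes at 37°C.
- Omit added phospholipid, because it shrinks or erases differences between groups.
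- Combine 70 µL treated plasma, 10 µL washed vesicles (concentrated tenfold from plasma) and 20 µL Tris-buffered saline containing 0.5% albumin. Warm for 10 minutes at 37°C, add calcium and fluorogenic substrate, and record for 90 minutes. Use identically treated plasma in calibrator wells.

Run a vesicle-free blank in antibody-treated plasma beside your weakest sample, and look for a flat blank and a finished sample curve. That shows the signal needs vesicles, but not that they start it, since their phospholipid might amplify background contact activation.

This approach works for vesicles from frozen plasma of healthy donors and pancreatic cancer patients. Its performance with other plasma pools, antibodies, vesicle sources or doses isn't established. Neither is its ability to detect low tissue factor activity, so an unchanged lag time after blocking tissue factor does not show that none is present. With TFPI blocked in donor plasma, the assay cannot report normal TFPI regulation or clotting in a patient's own plasma.

CTI-free plasma without antibody or added phospholipid is fine for seeing a gross difference in curve shape, such as that between pancreatic cancer patients and healthy donors. When you need numbers from every sample, including weak ones, block TFPI and omit both CTI and phospholipid from the start.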